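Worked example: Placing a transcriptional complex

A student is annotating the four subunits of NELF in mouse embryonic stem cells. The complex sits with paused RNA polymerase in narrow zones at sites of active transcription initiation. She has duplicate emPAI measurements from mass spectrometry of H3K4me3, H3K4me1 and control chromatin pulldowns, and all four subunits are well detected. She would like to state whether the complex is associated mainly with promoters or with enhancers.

Most people would begin by asking which mark recovers more of each subunit, and here that is the right approach. The student should average her duplicates, retain subunits at least fivefold above control, and calculate H3K4me3/H3K4me1. A ratio clearly above one indicates promoter preference, and one clearly below indicates enhancer preference. A near tie remains ambiguous.

This comparison can mislead when a protein covers broad regions around repressed promoters. Recovery reflects the marks throughout the occupied chromatin, and in such regions both can be similarly scarce. Polycomb proteins therefore give almost level scores, with PRC2 tilting toward a mistaken enhancer assignment. This is why PRC1 and PRC2 subunits are flagged on membership alone.

NELF belongs to neither complex, and it is confined to narrow, active sites. Its fragments should carry the marks of the elements it actually binds, including abundant H3K4me3 wherever it occupies an active promoter. The student can therefore accept a clear margin at face value and report the preference with its ratio, remembering that preference does not imply exclusive binding.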